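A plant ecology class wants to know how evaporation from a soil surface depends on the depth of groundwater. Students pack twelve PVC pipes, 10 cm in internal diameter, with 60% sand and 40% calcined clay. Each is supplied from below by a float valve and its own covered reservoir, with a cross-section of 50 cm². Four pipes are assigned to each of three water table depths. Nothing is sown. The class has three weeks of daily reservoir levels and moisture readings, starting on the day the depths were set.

**Question 1. Does anything about these materials require the class to rebuild the columns before using the data?**

No. Such materials need care when plants are grown in them. Soybean in wick-watered sand and calcined clay can become stunted and shallow-rooted unless the PVC is lined with polyethylene, and a clay that wicks well can still spot leaves or kill plants early. Both are injuries to plants, and these pipes contain none. The class is measuring physical water loss from identically built columns, so it can use the readings in the ordinary way.

**Question 2. How should the readings be turned into evaporation rates?**

First, set aside roughly the first four days, when the water stored in the mix was still adjusting. Second, confirm that moisture readings were steady afterward and that no fittings leaked, so that inflow equals evaporation. Third, multiply the fall in each reservoir by its cross-sectional area, allowing for any refills. Fourth, divide by the number of days. Finally, divide by the surface area of the column, which is π × 5², or 78.5 cm².

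With the fall in centimeters, the calculation is:

Evaporation in mm per day = 10 × (fall × 50) / (78.5 × days).

**Question 3. How should the class decide whether depth matters?**

Calculate one rate for each pipe, because repeated readings from a pipe are not independent replicates. Plot all twelve rates against water table depth, and give the mean and confidence interval for each group of four. Compare the groups by one-way analysis of variance, after checking that their spreads are reasonably similar. Then plot moisture against height above the water table to see whether slower evaporation goes with a drier surface. The differences can be read as effects of water table depth in this mix under the room's conditions.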